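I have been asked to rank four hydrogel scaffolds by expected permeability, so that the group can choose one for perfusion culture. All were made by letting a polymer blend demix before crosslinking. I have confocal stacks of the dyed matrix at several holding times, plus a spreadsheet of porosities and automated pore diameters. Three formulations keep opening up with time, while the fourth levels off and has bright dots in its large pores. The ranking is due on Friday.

The dots appear in the very formulation that levels off. They could be matrix droplets trapped during coarsening, which a distance transform would take for walls. A centred droplet of diameter d leaves an inscribed diameter of (D − d)/2 in a spherical pore of diameter D. At similar porosity and architecture, permeability scales roughly with diameter squared, so a speck could cut my estimate to about a quarter. Better segmentation would just outline that speck more neatly.

I therefore need new diameters before I rank anything. I will look through all four formulations at every depth, especially the late samples. After correcting the fading with depth, I will segment them and reserve those masks for porosity.

The decisive job is to label matrix components in 3D and find those with pore on every side. Single slices would fool me into removing struts, and anything cut by the stack boundary needs a visual decision. In copies, I will count confirmed islands as pore and write down their volume fraction.

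Next I will compute mean local thickness in micrometres on both versions, handling every sample alike and reporting it as a volume-weighted diameter. I have only geometry to justify the filling, so I will also measure between walls by hand, in dotted stacks and in clean ones that show the offset between methods. Inseparable droplets mean using hand values, flagged accordingly. Pores deeper than the stack mean reimaging or switching everything to in-plane widths.

Then I will replot diameter against holding time. If the fourth curve catches up, its walls were never closer together, and I should not mark it down for that. My ranking will use the corrected spacing, with a caveat that flow also depends on the connections between pores. If anyone later wants the clearance around fixed inclusions, I will return to the originals.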